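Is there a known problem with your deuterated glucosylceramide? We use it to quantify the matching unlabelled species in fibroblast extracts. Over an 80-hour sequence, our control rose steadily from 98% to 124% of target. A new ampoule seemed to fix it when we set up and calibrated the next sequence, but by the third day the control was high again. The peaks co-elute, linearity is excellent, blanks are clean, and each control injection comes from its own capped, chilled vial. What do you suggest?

This pattern points more towards calibration drift than faulty material, although I can't rule out a lot issue from these details. You recalibrated when you changed the ampoule, which would itself have reset the control. A sphingolipid's response relative to its own co-eluting deuterated standard can drift over several days. If the slope rises, later samples read proportionally high, however linear the opening curve was.

When the control next reads high, reinject the opening calibrators and a freshly prepared control before cleaning anything, and process them against the original curve. If all read high, instrument drift is the likely answer. Clean the source, check mass calibration and confirm that neither signal is near saturation. The cause of such drift is uncertain, so it may still return.

If only the aged preparations read high, investigate the vials, starting with the raw areas. Rising unlabelled signal with a steady standard suggests formation from other lipids in a matrix control, so keep extracts frozen and load one day's worth at a time. If you spike controls daily and only the newly spiked ones read high, the working standard may be precipitating or adsorbing. Warm and sonicate it, and store it in glass.

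For the next sequence, calibrate with every plate and at least every 24 hours, or split the work into daily batches. Quantify each injection against the acceptable curve nearest in time, since pooling curves leaves the trend in. Run a control every ten samples to confirm that the rise has gone. Reinject existing samples that weren't bracketed by passing controls, typically within 15% of target. If fresh preparations fail against a fresh curve, send us the lot number, chromatograms and raw areas.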